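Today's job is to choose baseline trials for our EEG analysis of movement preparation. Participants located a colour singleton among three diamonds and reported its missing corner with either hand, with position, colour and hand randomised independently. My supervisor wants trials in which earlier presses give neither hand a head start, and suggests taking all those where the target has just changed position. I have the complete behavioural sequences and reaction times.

A rushed selection could label primed trials as neutral. The latest press may give no advantage at a new position while older presses still do. That possibility is not firmly established, so I'll check our reaction times.

I'll model eight lags jointly, estimating different-position repeat benefits at lag one and across an older window fixed beforehand. I'll also compare decaying-history models by AIC, using uniform, same-position-only and exp(−distance/σ) spatial weights. Unless both benefit intervals exclude anything meaningful, I won't call these trials neutral, and I'll account for older responses in the baseline.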